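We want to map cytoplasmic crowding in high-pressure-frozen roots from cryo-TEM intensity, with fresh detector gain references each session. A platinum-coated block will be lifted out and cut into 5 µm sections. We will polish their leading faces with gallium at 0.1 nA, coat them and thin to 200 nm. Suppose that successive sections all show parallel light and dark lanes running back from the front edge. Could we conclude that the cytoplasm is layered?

A fixed detector pattern is the first objection most reviewers would make, and fresh gain references should dispose of it. My concern is that the face carrying your protective layer is shaped by a beam arriving through unshielded material. Small irregularities at the point of entry are probably drawn out into grooves. A layer grown on those grooves protects unevenly, so later milling removes more in some lanes than in others.

In your case, the unshielded material is the top of every newly cut section, which the block's coating never touched. Low current does not reliably make up for that. The resulting thickness streaks, called curtains, look darker where more material remains, and you would read them as crowded cytoplasm. Their recurrence would prove little, since every section gets the same preparation. You could not conclude that there are layers.

See whether the lanes begin at gaps in the front platinum band, which would point to preparation. Better still, cap the attached sections before polishing, with about 20 seconds of organometallic platinum delivered straight onto their tops. Polish through this at 30 kV and 1 nA, with the grid perpendicular to the beam. Then coat the faces for about 60 seconds at the milling angle. Experience with this differs among laboratories, so compare capped and uncapped preparations from one root, and interpret intensity only where the platinum band is continuous and no streaks run back from it.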